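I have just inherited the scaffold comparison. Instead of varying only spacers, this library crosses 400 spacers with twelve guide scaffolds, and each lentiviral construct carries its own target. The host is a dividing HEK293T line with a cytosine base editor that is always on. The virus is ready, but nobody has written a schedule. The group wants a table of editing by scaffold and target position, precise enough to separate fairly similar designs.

My instinct is to grow everything for a month, since edits only accumulate. But I will be measuring a fraction of a changing population. If the editor burdens cells, those with little activity gain ground. Editing can then sink, and replicates can part ways, from roughly the third week. Carrying more cells only protects me from random drift. Toxicity is an unproven explanation, and the suggested window of days 10–17 comes from a single cell line, so I need my own curve.

1. I will set up at least two independent infections at about 800 cells per construct. My main pellets will come from days 10, 14 and 17, with days 3, 6, 21 and 27 to show the rise and any fall.
2. I will keep constructs with at least 100 reads in all samples being compared.
3. For each day, I will plot mean C-to-T editing at protospacer positions 4–8. I will also correlate the replicates at each position and the days with one another.
4. The decision that matters most is which days to use. I want consecutive harvests near peak editing, with agreement between replicates and between neighbors. Once editing or agreement drops, later pellets would only add bias and noise. If both hold, those pellets stay in. I won't retreat to week one for fear of saturation, since editing may still be low.
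5. Within each infection, I will divide summed edited reads by summed total reads over those days, per construct and position. Three harvests of one flask still make one replicate.
6. Before merging infections, I will recheck correlation and look at mean squared differences, which expose absolute gaps at highly edited positions.
7. Recombination can separate guides from targets, so I will sequence both together in an early pellet. Efficiency is then edited reads / (total reads × correctly paired fraction).

If time allows, I will cross-check by transfecting the editor transiently into library-carrying cells and harvesting about three days later.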